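An estimate inherits the errors of whatever was held fixed to obtain it. An enzyme made in bacteria can keep manganese even when crystallized with zinc. If the model specifies zinc, refinement explains the weaker electron density as a site about four-fifths full. The apparent vacancy comes from the choice of element.

Similarly, fitting one slope to an MRI contrast probe's dilution series declares its potency constant. If potency rises with concentration, probably because molecules associate, the slope exaggerates the dilute value and may misrank probes. Both results look like properties of the sample, yet partly reflect the analyst's premise.

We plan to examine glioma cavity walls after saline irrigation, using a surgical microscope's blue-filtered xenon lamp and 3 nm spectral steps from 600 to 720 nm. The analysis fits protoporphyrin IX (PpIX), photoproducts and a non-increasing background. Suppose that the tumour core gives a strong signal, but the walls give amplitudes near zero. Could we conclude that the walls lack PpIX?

Here the fixed premise is the background's direction, and a low amplitude might be as artificial as the vacant metal site. Autofluorescence does decline over this range. However, white light passing the excitation filter reflects from tissue, increases with wavelength and can dominate. The best permitted baseline is then too high at the short end, where PpIX has its main peak. Weak PpIX is therefore probably underestimated, although this bias is inferred and not measured. A bright core offers no reassurance about faint walls.

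Absence cannot yet be claimed. Refit with a straight background whose slope may be positive or negative, and with nonnegative fluorophore amplitudes. Add known PpIX signals to blank spectra and fit them both ways to size the bias. Judge each wall pixel against its own 99.99% confidence half-width, since blood changes the detection limit. Report pixels that fail as undetected, with their uncertainty.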